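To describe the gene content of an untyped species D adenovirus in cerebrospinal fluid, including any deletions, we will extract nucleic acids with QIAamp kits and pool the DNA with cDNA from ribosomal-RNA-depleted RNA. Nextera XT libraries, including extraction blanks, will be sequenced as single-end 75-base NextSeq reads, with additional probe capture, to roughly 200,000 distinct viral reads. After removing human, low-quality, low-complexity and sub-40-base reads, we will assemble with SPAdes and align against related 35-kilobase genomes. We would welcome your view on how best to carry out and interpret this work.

The main consideration is whether the data can distinguish sequence that is absent from sequence that was missed. Two hundred thousand distinct reads of up to 75 bases provide about 15 megabases, or roughly 400-fold coverage of a 35-kilobase genome. Tagmentation, capture and transcript-derived reads will make that uneven, but a region recovered at a twentieth of the average would still have about 20-fold coverage. A large internal stretch is therefore very unlikely to disappear through undersampling.

SPAdes could still break a contig or make a wrong join, but mapping the reads back to the assembly and to related genomes readily distinguishes this from a deletion. Sequence omitted by the assembler still has reads. A real deletion has well-covered flanks joined by many reads with different start positions, with essentially none in between. Single-end 75-base reads are long enough to show that junction. Spliced cDNA also produces junctions, but the genomic DNA in the pool will cover the introns.

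Assembling de novo is the right choice because species D viruses recombine and differ considerably in hexon, penton base, fibre and E3. Compare these regions with several relatives, including at the protein level, so that divergent genes are annotated correctly. Expect coverage to fall at the extreme ends, which Nextera recovers poorly, and the inverted terminal repeats may collapse into one copy. Neither materially affects the gene inventory. The extraction blanks will show whether laboratory material contributes any adenovirus reads.

The design is suitable, and you should proceed as planned. Expect an essentially complete coding genome in one or a few contigs. Annotate its open reading frames, present the coverage plot, and report any deletion with its coordinates, affected genes and number of junction reads. A large deletion supported in this way can be read as a real feature of the virus.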